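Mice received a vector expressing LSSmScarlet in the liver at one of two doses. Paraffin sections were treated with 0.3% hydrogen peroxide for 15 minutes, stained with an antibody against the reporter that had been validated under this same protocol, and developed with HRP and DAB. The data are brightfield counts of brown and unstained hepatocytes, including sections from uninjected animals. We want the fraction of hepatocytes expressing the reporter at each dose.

Start from what makes a cell countable. Let it contain an amount P of reporter, and call it positive when its signal above background exceeds a threshold T.

For native fluorescence, the signal is a × r × P, where a describes brightness and imaging sensitivity, and r is the fraction of fluorescence surviving processing. Detection therefore requires P > T/(a × r). As r falls, weak expressers disappear first. For LSSmScarlet, even 0.3% peroxide for 15 minutes at room temperature can bring r to about zero, so a native readout calls for staining without that block.

Here, however, the signal is DAB deposited where an antibody binds. Before saturation, it is roughly b × e × P, where b is the staining gain and e is the fraction of epitope available. The factor r does not appear. Validation under the same protocol has already shown that enough epitope survives.

Keep the block and count as usual. Set T from the uninjected livers, divide positive hepatocytes by all hepatocytes scored in each mouse, and compare doses with the mouse as the replicate.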